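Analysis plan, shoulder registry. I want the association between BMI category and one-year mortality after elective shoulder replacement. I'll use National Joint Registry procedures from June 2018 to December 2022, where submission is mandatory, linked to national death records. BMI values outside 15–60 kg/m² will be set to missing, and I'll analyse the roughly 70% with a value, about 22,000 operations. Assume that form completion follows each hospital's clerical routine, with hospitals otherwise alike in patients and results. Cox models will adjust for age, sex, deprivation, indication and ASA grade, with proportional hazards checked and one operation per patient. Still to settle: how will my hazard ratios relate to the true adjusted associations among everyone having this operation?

The step with most scope to distort the estimates is dropping the 30% of operations without a BMI. If recording favoured fitter patients, the retained case mix would shift. Even then, materially biasing the adjusted hazard ratios would generally require recording to depend on mortality risk beyond what BMI and the covariates explain. Under the stated assumption, completion follows clerical routine in otherwise similar hospitals, so the complete cases are effectively a random sample. Their selection costs precision, with standard errors roughly 20% larger than with full recording, but should not shift the estimates.

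The routine processing steps could also remove patients selectively. The 15–60 kg/m² limits discard some real extreme values along with entry errors, and those patients may have high mortality. They should be very rare in elective surgery, however, so any effect would be small and confined to the outermost categories. Mandatory submission and national death linkage leave little room for losses related to BMI. Keeping one operation per patient is also harmless if the first is used, whereas choosing the last would select on survival to a second procedure.

Sparse events are a more practical limit. If one-year mortality is roughly 1–2%, there will be about 220–440 deaths. That supports the proposed model, but the underweight and most obese categories may contain few deaths and have wide intervals.

The hazard ratios should therefore be approximately unbiased estimates of the true adjusted associations among everyone having elective shoulder replacement in the registry's area and period, differing mainly through sampling error. The complete-case analysis is appropriate as planned, and imputation is not needed for validity. The results describe associations given the listed covariates and do not establish what changing a patient's weight would do.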